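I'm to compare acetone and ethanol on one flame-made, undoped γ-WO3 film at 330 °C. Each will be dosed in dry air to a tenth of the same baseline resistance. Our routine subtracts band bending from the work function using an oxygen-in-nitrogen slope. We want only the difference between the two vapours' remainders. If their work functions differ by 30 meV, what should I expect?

I notice that I'd be treating an uncertain coefficient as known, and whatever is wrong with it will normally land in the remainder. Feeding researchers meet this when they assume no baseline pause between meals, and so credit a small meal with too much satiety.

This oxide invites the problem. Its dry oxygen series can be non-monotonic, possibly because oxygen adsorbs as molecules, so for understanding transduction an analyte's own slope would be the better guide. Each of my remainders could well be wrong.

To spoil their difference, though, the errors would have to be unequal. The subtracted term is m_ref·kT·ln(R/R_air), and R/R_air is 0.1 for both vapours on the same film. Whatever slope goes in, the identical amount comes off both readings and cancels.

So I expect a difference of 30 meV, and no better calibration could change it. I'll run the routine as it stands and report that difference, with its scatter over repeated exposures.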